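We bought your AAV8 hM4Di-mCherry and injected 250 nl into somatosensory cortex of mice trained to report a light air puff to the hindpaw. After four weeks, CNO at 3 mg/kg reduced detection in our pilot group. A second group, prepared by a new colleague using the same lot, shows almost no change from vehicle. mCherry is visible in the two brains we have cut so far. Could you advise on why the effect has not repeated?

With the same lot and a new surgeon, the likeliest explanation is that the injections covered less of the hindpaw area. Visible mCherry confirms expression, but this area is small and easily missed. We suggest checking the following, in order.

1. Compare the position, depth and spread of expression between groups at identical imaging settings. Hindpaw cortex lies roughly 0.5 to 1 mm behind bregma and 1.5 to 2 mm lateral, opposite the tested paw. If coverage differs, map the area by intrinsic imaging and inject two or three sites at about 50 nl/min, waiting 5 to 10 minutes before withdrawal.

2. Check CNO preparation and timing. Make it fresh, confirm that it dissolves fully, and match the pilot's salt form, route and delay, typically 30 minutes after intraperitoneal injection.

3. Check whether the new mice are using the sound of the puff. Aim it just beside the paw, and if they still respond, retrain with masking noise. Include weaker puffs too, since strong ones can hide a deficit.

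Before perfusing more animals, run the misdirected puff and fresh CNO tests, ideally alongside any remaining pilot mice. If everything matches, confirm suppression by recording and give CNO to mice without hM4Di, since the pilot effect could have been off target.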